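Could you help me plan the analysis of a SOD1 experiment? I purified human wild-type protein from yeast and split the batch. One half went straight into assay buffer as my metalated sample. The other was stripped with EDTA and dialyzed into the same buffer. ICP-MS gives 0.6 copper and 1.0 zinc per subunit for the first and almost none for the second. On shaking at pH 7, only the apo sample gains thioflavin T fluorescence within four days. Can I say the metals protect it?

Yes, your comparison supports that reading. It would be in doubt if you had made the metalated sample by adding copper to apo-protein. Added copper can oxidize free cysteines without spoiling metal content or activity, and such protein may resist aggregation for reasons other than bound metal. Your sample acquired its metals in the yeast and never went through that step, so you can proceed with the usual analysis.

1. Subtract the buffer-plus-dye blank from each trace, and compare the samples at equal protein concentration.
2. Plot all replicate wells. Report how many turned positive and give the median and range of their lag times.
3. Record flat wells as showing no increase within four days, since they might aggregate later.
4. Give the measured occupancy beside the curves. Underfilled copper sites are common in protein purified from cells.

You can write that SOD1 carrying 0.6 copper and 1.0 zinc per subunit resisted aggregation under conditions where the apo-protein aggregated, which indicates that bound metal protects it at neutral pH.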